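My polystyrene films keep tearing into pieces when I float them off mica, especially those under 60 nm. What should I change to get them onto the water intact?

Most likely the film is sticking to the mica. Cleave immediately before spinning, use only smooth sheets without terraces, and score or scrape all the edges, since polymer wrapped over the rim pins the film. Breathe gently on it, then lower it into still, clean water at about 30 degrees, slowly enough for the water to creep underneath. Centimetre squares survive best.

If it releases easily but then splits, suspect brittleness or detergent. Low molecular weights, below about 50 kg/mol, are especially fragile, so use longer chains if you can, and rinse the dish thoroughly. If you anneal on mica, try an unannealed film, as heating can hinder release.

Failing that, spin onto a water-soluble underlayer of poly(sodium styrene sulfonate), and rinse the floated film on fresh water.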